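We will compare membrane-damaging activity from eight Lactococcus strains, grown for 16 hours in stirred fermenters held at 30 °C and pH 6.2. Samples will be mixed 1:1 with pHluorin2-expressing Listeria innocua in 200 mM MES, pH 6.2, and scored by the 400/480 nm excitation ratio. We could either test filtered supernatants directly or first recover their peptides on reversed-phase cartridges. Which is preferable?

The argument for cartridges is that unrefined samples expose a reporter to much besides the analyte, and those extras can corrupt its response. With lactic cultures, the danger is acidic, lactate-rich broth, which can dim pHluorin2 and obliterate both excitation peaks despite the MES. Strains are then misclassified in either direction. This is why supernatants at pH 4–4.5 must be neutralised, and their ratios believed only with a trough at 440 nm.

That problem depends on the sample being acidic. Your cultures will make lactate, but the fermenters will hold them at the assay pH, so there is nothing left to adjust.

I would test the filtrates directly. Cartridges would add work, and unequal recovery could distort your comparison. Incubate for 30 minutes as usual, and express the ratios relative to sterile medium and cells fully permeabilised with 10 µg/mL nisin.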